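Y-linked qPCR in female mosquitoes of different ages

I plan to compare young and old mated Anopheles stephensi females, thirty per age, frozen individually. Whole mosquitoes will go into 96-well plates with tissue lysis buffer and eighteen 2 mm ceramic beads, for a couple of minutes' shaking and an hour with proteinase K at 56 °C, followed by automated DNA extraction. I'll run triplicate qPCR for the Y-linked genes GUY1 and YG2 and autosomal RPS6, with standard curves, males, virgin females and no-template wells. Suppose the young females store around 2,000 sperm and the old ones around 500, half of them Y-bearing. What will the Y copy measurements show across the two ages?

The lysis step lists no reducing agent. Sperm chromatin is tightly packed and commonly resists proteinase K without DTT, and these sperm sit inside a tiny, tough spermatheca that brief beating with 2 mm beads may leave intact. Your controls would miss this, because RPS6 comes overwhelmingly from the female's tissues and males supply Y DNA from easily lysed somatic cells.

Complete recovery would give about 1,000 versus 250 Y chromosomes per female. Using, say, 5% of the eluate per well leaves roughly 50 versus 12, so recovering only a tenth would leave about five versus one.

Expect low, scattered GUY1 and YG2 counts despite healthy RPS6, with false negatives especially among old females. Young females may still average higher, but the fourfold difference will not be reliably measured, and a negative will not establish virginity.

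Before processing all sixty, compare your method on known mated females against thorough grinding and overnight proteinase K digestion with roughly 40 mM DTT, checking recovery against sperm counts from dissected cohort mates.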